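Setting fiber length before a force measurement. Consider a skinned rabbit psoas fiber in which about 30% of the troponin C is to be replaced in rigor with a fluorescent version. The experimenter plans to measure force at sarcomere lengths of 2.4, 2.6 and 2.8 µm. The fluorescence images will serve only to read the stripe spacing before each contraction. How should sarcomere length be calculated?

The ordinary spacing measurement is sufficient. Calibrate the image with a stage micrometer, draw a line along the fiber axis, and plot intensity against distance. Choose a feature that occurs once per sarcomere, and measure the distance D spanning N complete repeats. Sarcomere length is D/N, so twenty repeats should span 52 µm at the middle setting. Count whole repeats, since one sarcomere can contain more than one peak.

More care is needed when brightness within a sarcomere is used to infer structure. Partial exchange in rigor leaves troponin C brighter in the I-band than in the A-band, although results differ among laboratories. Anyone comparing those bands should check the profile against a uniformly labeled model blurred by the microscope, and take structure from intensity-normalized orientation.

Here, however, the images supply only a spacing. The pattern recurs once per sarcomere whichever zone is brightest, so uneven labeling leaves its period unchanged. Neither polarization analysis nor a model of label density is required. Adjust the fiber until D/N reaches the target, and proceed with the force measurement.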